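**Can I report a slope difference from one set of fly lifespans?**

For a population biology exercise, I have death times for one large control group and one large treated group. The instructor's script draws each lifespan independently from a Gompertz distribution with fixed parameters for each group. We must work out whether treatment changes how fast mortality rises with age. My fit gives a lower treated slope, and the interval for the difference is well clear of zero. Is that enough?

**Best answer:** Yes. With living flies, you would need independent cohorts, because rearing conditions and differences among individuals can shift the apparent benefit between slope and baseline hazard. One cohort's interval misses that variation between cohorts, however narrow it is.

Your lifespans, though, are independent draws from the very model you fitted, with fixed parameters. Sampling error is the only uncertainty, and your interval already accounts for it, including the correlation between the parameter estimates. Report the slope difference with its interval and conclude that mortality rises more slowly in the treated group.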